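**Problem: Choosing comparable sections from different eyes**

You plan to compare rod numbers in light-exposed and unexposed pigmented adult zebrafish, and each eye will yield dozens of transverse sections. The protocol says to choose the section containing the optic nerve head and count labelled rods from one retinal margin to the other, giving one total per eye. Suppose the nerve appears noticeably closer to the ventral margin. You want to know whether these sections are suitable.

**Background.** Serial transverse cuts pass through the eye at successive anterior-posterior levels, and the amount of retina in a section changes along the series. Picking the one with the nerve head matches that level between eyes. The ventral position of the nerve is normal.

**Assessment.** That position causes trouble when the nerve is treated as the boundary between halves. Following diffuse light damage, rods counted next to it are depleted only dorsally, while the central lesion is mainly ventral to the arc's midpoint. Claims about halves therefore need the arc divided at half its length.

Your protocol makes no dorsal-ventral split. The nerve only identifies the section, and every rod enters the same total whichever side it lies on.

**Action.** Select the section through the nerve head, and confirm that the retina is complete between its margins. Count along the entire arc with identical criteria in exposed and control eyes, then compare the totals with each fish as a replicate. Keep the nerve as your selection landmark and follow the protocol as written.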